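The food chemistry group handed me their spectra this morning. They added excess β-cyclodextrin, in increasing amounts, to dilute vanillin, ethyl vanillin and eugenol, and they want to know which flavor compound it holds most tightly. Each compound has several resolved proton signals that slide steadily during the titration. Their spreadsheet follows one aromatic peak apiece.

A quick answer from that spreadsheet could name the wrong winner, because the apparent Kd can depend on which proton I follow. Averaging over more peaks would let a barely moving signal with a wild Kd distort the result.

I'll first fit all the resolved, nonexchanging protons individually to δ = δ₀ + Δδmax·L/(Kd + L), where L is the cyclodextrin concentration. Plotting log Kd against each proton's largest shift change will show whether the big movers that level off agree.

If they do, I'll fit each compound's curves together with one Kd and separate baselines and amplitudes, so the larger shifts count most. That value sets the ranking, with the individual estimates displayed alongside. If they conflict, I'll look for pH or referencing problems and give apparent values proton by proton. A compound showing only straight lines stays unranked.

Before naming a winner, I'll remove each proton in turn and flag any whose removal changes the order. If a formulation depends on this, I'll also request calorimetry.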